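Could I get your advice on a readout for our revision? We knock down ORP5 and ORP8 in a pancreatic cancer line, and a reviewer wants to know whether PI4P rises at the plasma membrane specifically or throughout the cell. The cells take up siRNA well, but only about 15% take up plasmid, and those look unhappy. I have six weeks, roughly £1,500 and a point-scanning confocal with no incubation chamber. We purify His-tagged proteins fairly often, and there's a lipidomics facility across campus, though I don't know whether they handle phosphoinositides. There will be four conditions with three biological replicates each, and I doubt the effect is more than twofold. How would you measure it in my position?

I'd stain fixed cells with a purified PI4P probe, which avoids both transfection and live imaging. SNAP-P4C shows plasma membrane, Golgi and endosomal pools with one protocol, so you can compare them in the same cell.

1. Make and dye-label His-tagged SNAP-P4C from SidC, allowing two to three weeks. Order Echelon's anti-PI4P IgM now as a fallback.
2. Fix in 4% PFA with 0.2% glutaraldehyde, prewarmed to 37°C, for 20 minutes and quench with 50 mM ammonium chloride. Block, permeabilise and stain together for 45 to 60 minutes on ice in PIPES buffer with 5% BSA and 0.5% saponin. Wash cold, then postfix.
3. Check that all three pools show in your line. Only the antibody needs parallel Golgi coverslips, fixed in 2% PFA and permeabilised with 20 µM digitonin for 5 minutes at room temperature.
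4. Titrate the probe, starting around 500 nM. Validate with 100 nM GSK-A1 for 30 minutes before fixation, which should preferentially deplete surface PI4P.
5. Run three independent, confirmed knockdowns, staining all four conditions together. Image 30 to 50 cells each at fixed, unsaturated settings, measuring within masks from membrane, Golgi and endosome markers. Do statistics on replicate means, comparing each pool with its own control, since detection efficiency may differ between compartments.

A surface rise with unchanged internal staining answers the reviewer. Skip lipidomics, which loses location and often cannot separate PIP isomers. If staining proves too noisy and you have lentivirus running, express GFP-P4M at low levels and measure membrane to cytosol ratios in brief sessions in HEPES-buffered medium.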